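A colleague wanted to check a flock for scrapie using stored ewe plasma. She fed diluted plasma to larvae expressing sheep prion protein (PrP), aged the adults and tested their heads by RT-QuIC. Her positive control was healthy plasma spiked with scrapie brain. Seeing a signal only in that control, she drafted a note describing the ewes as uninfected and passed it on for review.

The note should be withheld. Her control shows that the procedure detects brain-derived prions, whatever liquid carries them. Plasma from an infected animal can make PrP flies lose climbing ability and die early while their heads show no seeding, so her plate could look the same whether or not the ewes have scrapie.

She should repeat the feeding with plasma from a confirmed scrapie case as the positive control, plus buffer and uninfected plasma, matching anticoagulant and storage. Every treatment goes to PrP flies and non-PrP flies with the same driver. For each combination, she should repeatedly test climbing in three vials of 15 age-matched, mated females and fit each vial's performance against age. Deaths should be logged three times weekly for a log-rank comparison.

A ewe is presumptively positive if her plasma significantly steepens the decline relative to uninfected plasma in PrP flies alone, even with negative RT-QuIC. Harm to both genotypes requires a repeat, and no effect means only "not detected". Field accuracy is unknown, so positives need independent confirmation in the sheep.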